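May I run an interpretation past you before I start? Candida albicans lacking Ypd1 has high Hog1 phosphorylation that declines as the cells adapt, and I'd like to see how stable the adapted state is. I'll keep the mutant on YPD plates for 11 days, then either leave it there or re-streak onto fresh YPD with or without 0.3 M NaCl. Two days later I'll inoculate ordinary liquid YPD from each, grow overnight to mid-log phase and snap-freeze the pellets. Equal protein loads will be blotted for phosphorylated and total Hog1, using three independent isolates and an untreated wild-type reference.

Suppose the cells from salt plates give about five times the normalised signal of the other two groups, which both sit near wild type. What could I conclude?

The salt group differs from the cells left in place in both fresh growth and salt exposure. Re-streaking onto plain YPD accounts for the first, and since that group stays near wild type, fresh nutrients and handling do not explain the rise.

The wild-type reference has never seen salt, however, so an ordinary osmotic response would not cancel in that comparison. To matter, it would have to remain fivefold elevated after a night without salt. Hog1 phosphorylation after a moderate osmotic shock normally subsides within roughly an hour as glycerol accumulates, even with salt still present. These cells then undergo many divisions in ordinary YPD, with negligible salt carryover, and all groups are harvested alike. A lingering acute response is therefore implausible. A salt-passaged wild type would document this, but the interpretation does not hinge on it.

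The populations could also differ in composition. Two days on salt may favour cells that retained high Hog1 activity, so a change in the culture need not mean that individual cells switched back. A small minority would need a substantial growth advantage on quite mild salt, and would then have to persist overnight when high Hog1 activity is costly. Agreement among three isolates would make a chance mutation unlikely, although a bulk blot cannot separate reproducible selection from switching. This limits the mechanistic claim without undermining the observation.

The reasonable conclusion is that the adapted, low-phosphorylation state survives ordinary passage but is reversed at the population level by salt exposure, restoring high Hog1 phosphorylation that persists for generations after the salt is removed. With comparable total Hog1 bands, this means roughly five times as much of the pool is phosphorylated. It argues against a fixed genetic loss of pathway activity, but does not identify the adaptation mechanism. Further passage without salt would show whether, and how quickly, the cells adapt again.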